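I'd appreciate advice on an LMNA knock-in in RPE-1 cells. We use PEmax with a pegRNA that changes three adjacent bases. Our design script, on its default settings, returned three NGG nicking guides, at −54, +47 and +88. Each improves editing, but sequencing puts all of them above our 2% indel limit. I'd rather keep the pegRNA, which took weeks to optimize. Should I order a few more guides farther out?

Look at the edit itself first. Guides farther out will still recognize unedited DNA, so their nick can coincide with the pegRNA's. A guide that needs your three new bases, called PE3b, will cut mainly once they are installed.

Rerun the script on the knock-in sequence, allowing NAG alongside NGG and removing any minimum nick distance. The SpCas9 in PEmax uses NAG inefficiently, but sometimes well enough for this job. You want 20-base protospacers on the strand opposite the pegRNA's, where the edit either supplies the PAM or falls inside the protospacer. The best bets have a new PAM or changes within roughly ten bases of it. An NAG that merely becomes NGG is only partly selective.

Transfect the candidates in replicate, including untreated and pegRNA-only samples. There is little evidence on how often NAG guides work, so low indels alone prove nothing. Compute (treated − baseline)/(1 − baseline) from the fractions of indel-free knock-in reads. Of the guides that outperform pegRNA alone and stay under 2%, keep the one giving the most editing per indel. If there are none, use your pegRNA by itself.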